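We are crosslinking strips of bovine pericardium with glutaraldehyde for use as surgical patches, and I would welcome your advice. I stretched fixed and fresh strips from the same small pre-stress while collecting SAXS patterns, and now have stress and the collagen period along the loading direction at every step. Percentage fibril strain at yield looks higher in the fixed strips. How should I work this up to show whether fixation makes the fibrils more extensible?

First compare the periods at pre-stress, D₀. Crosslinking may move them, and a fibril that starts shorter shows more strain on reaching the same period. In tendon, strong glycation can remove 1–2 nm, comparable to the whole native extension to yield. That size may not carry over to your material, so judge your shift against your fresh strips' extension. If it is negligible, keep ordinary strain.

Otherwise, plot stress against absolute D for every strip and compare D at tissue yield, defined by a 0.2% strain offset. Check the peaks there, fitting two Gaussians to any that split. With Δ meaning fixed minus fresh, report each term of Δextension = ΔD_yield − ΔD₀ with a confidence interval, including batch as a factor. Claim a longer period only if ΔD_yield supports it, and keep percentage strain secondary.

Give stiffness as the maximum slope of smoothed fibril stress against D, in MPa/nm. Fibril stress is tissue stress divided by your own load-bearing fibril area fraction, provided the matrix carries little load.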